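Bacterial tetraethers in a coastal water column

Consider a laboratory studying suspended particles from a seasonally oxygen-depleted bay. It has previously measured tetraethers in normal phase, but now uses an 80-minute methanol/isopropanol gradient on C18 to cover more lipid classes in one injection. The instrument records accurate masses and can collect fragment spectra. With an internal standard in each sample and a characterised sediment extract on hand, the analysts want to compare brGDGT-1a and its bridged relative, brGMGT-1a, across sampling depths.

Such chromatograms arise as lipids partition between the bonded phase and an increasingly strong solvent. Molecular shape affects this process, but the effect of a bridge is hard to predict. Isoprenoid GMGTs leave C18 a few minutes before their unbridged equivalents, and the roughly 20-minute delay of brGMGTs in normal phase might also be expected to reverse. Nevertheless, brGMGT-1a elutes slightly after brGDGT-1a, giving two maxima, presumably isomers, about 0.4 and 0.7 minutes later. A search confined to earlier times will miss it.

First, establish the retention time of protonated brGDGT-1a at m/z 1022.010.

Second, display m/z 1019.994 and examine the minute following that time, including the region under the tail. This choice matters most. Inspect the rest of the chromatogram afterwards.

Third, hold extraction tolerances near 3 ppm. Molecules of brGMGT-1a carrying two carbon-13 atoms fall only about 9 ppm below brGDGT-1a and can contribute to its signal in a wider window.

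Fourth, obtain a fragment spectrum of each candidate. The singly cyclised brGDGT-1b has exactly the same mass as brGMGT-1a, and position alone cannot settle which is present. An unbridged lipid loses a whole alkyl chain easily, whereas a bridge holds the chains together.

Fifth, analyse the characterised extract in both separation modes, check that the distributions support the assignments, and determine the offsets on the gradient in use. The quoted values derive from a single method, so spacing and splitting may vary with column, gradient and isomer mixture. More highly methylated homologues require separate verification.

Finally, integrate both confirmed peaks, leaving their correspondence to normal-phase isomers open. Add the areas of [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ where detected, and normalise to the internal standard. The results show how each lipid varies between samples. True proportions between the lipids cannot be obtained without response factors.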